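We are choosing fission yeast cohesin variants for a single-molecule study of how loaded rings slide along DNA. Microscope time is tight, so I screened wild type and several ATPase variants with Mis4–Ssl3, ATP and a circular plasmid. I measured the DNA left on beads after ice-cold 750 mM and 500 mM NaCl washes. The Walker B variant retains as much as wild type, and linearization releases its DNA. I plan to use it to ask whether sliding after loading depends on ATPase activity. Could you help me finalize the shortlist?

First establish which variants finish loading, or you may spend your microscope time comparing loaded rings with stalled complexes. A Walker B variant binds ATP but barely hydrolyzes it. Together with the loader, it can trap DNA in a channel next to Smc3, ahead of entry into the main ring. Cold salt disrupts the electrostatic grip but leaves that channel shut, so circles remain and cut DNA slips out. All of the variant's signal could arise this way.

Repeat the screen with a long, warm salt incubation, which empties the channel and largely spares loaded rings.

1. Run each protein with and without ATP. Include wild type with ADP·BeF₃ as a reference for the stalled state.
2. Quench in cold buffer with 750 mM NaCl and capture at 4°C. Leave nucleotide and analog out of all subsequent buffers.
3. Give one cold wash at 750 mM NaCl and three at 500 mM.
4. Halve each bead sample in 500–750 mM NaCl, using the same buffer throughout. Put one half at 32°C for a full 60 minutes and leave the other on ice. Do not assume a brief warm wash will work.
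5. Collect the supernatants. Wash once more in cold high salt, rinse in about 100 mM NaCl and elute.
6. Calculate completed loading as 2 × warm-retained DNA ÷ total input, and compare it with the no-ATP value. List the iced result separately as total salt-resistant entrapment. The gap estimates the intermediate, plus any loaded complexes lost on warming.
7. Verify that cohesin remains on the beads, that supernatant DNA is intact, and that linearization frees the warm-resistant DNA.

The hour at 32°C is known to work for fission yeast proteins, but it is not an optimum and may not suit every mutant. Use a time course to find where the analog signal levels off while wild type with ATP persists, and follow your variants alongside. Shortlist only those that stay clearly above background after warming.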